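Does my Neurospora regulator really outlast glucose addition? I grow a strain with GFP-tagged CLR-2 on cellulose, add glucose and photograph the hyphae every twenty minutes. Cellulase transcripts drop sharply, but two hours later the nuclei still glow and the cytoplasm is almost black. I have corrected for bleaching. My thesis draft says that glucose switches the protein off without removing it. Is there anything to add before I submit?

"Switched off without being removed" could be the wrong mechanism, because destruction of CLR-2 could produce the same pictures. GFP resists proteolysis and can go on fluorescing after its partner is gone. You might expect released GFP to spread into the cytoplasm, as it does in many organisms, but it appears to cross nuclear pores poorly in Trichoderma reesei. That evidence is limited, so image a GFP-only strain to check its distribution in your fungus.

What settles your claim is an anti-GFP Western blot of mycelium frozen at each imaging time. Extract cold with protease inhibitors, load about 20 µg per lane, and keep the membrane intact down through 27 kDa. Include untagged, dilute GFP-only and stable-fusion controls.

Using unsaturated exposures, follow the loading-normalized full-length band and its share of all GFP-specific signal. If both hold up, your interpretation is supported. If the band fades while fragments take over, CLR-2 is being lost despite the glow. Without the blot, write that nuclear fluorescence persisted and that intact CLR-2 may have declined.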